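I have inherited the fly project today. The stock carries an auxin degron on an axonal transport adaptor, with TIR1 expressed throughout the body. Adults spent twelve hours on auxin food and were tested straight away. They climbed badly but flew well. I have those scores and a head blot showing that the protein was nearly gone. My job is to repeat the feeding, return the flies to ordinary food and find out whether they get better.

I am tempted to follow only climbing, but flight might be running on cargo delivered earlier. If the adaptor stays scarce on ordinary food, flight could fail just as climbing improves.

So I first need each behaviour's onset under continuous feeding. I will sample from about 1 to 24 hours, longer if necessary, staggering starts so that ages match. Suppose flight takes over twelve hours to fail. Its good score would then be expected, and what matters is whether the whole period of low protein exceeds that delay.

That means blots and both assays at removal and 24 and 48 hours later, beside age-matched controls. I will call each behaviour unaffected, recovering, persistently impaired or delayed in onset. Untreated tagged flies with and without TIR1 will reveal leaky degradation, and for reversibility I will use the shortest feed that impairs climbing.

Late flight loss would not prove permanent damage while protein remains low. This reasoning comes from one worm protein, and the cargo idea is untested, so I need my own timings.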